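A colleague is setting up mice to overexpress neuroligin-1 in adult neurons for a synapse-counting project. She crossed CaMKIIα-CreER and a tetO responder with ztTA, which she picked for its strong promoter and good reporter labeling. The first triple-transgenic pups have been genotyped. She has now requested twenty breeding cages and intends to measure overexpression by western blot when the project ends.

Blot a few induced triples beside nontransgenic controls and a positive lysate before filling those cages, because this cross may express nothing. Divide each neuroligin/GAPDH ratio by the control mean, remembering that 1 means no increase. Despite its promoter and reporter record, ztTA can yield no detectable transgene with neuronal CreER and a tetO amyloid precursor protein responder, where ROSA-LNL-tTA roughly doubles or triples the total protein. I would therefore start with ROSA-LNL-tTA. The evidence covers only that responder in one laboratory, so verify whichever converter she uses.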